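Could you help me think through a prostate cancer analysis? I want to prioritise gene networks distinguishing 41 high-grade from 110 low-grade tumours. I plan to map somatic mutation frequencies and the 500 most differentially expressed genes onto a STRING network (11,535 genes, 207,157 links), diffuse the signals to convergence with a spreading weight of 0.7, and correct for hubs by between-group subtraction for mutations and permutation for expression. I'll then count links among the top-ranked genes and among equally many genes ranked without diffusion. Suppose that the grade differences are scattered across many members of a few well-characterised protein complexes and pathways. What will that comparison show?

Without diffusion, each pathway member carries only a modest signal, so the top ranks mix these genes with unconnected chance hits. Well-characterised complexes are densely linked in STRING, so at a weight of 0.7 their members will reinforce one another and lift unaltered partners, while isolated signals disperse. Your hub corrections should preserve this, because the signal is local and differs by grade. Diffusion also groups neighbours when given noise, so a significance claim would need shuffled grade labels, but that does not change the direction here.

The diffused ranking should contain substantially more links for both mutations and expression, forming a few connected modules around the affected complexes and pathways.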